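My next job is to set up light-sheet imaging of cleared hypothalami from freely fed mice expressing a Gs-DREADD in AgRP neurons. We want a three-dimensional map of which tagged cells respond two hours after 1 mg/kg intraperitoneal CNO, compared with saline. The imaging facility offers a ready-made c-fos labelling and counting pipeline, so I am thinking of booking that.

This receptor couples to Gs, and that decides the antibody. In these neurons at two hours, it raises phosphorylated CREB (pCREB) without detectably raising c-fos, so the facility's pipeline would make responding cells look silent. I need the percentage of tagged cells containing pCREB in each fed mouse, comparing CNO with saline. I'll pilot about three mice per group, check that the antibody works in cleared tissue, and size the cohort on that pCREB difference and its spread. No mouse gets dropped for lacking c-fos. I'm ordering the pCREB antibody first.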